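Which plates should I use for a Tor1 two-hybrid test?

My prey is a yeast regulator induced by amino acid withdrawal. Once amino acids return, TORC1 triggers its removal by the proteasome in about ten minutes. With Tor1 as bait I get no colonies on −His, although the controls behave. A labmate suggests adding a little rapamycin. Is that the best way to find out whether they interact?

Rapamycin is the usual thought, but stabilizing doses arrest growth, lower ones may leave degradation running, and it perturbs your bait. Plain plates, meanwhile, supply the nutrients that eliminate your prey.

Block the proteasome directly. Pour selective agar with 75 µM MG-132, 0.5% DMSO and 0.003% SDS, which gets the drug into ordinary yeast. Spot dilutions beside your controls, include DMSO/SDS-only plates, and look for growth above the negative control after three days at 30°C. This recipe is only lightly tested, so blot for prey accumulation and confirm binding independently.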